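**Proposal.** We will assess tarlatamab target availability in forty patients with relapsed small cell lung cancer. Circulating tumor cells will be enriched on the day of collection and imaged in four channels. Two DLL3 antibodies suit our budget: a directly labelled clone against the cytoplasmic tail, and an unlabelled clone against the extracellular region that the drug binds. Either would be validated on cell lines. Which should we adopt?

**Review.** One option infers the presence of one part of a molecule from another. Such proxies read low whenever the detected part varies independently of the rest. In plants, a stain for one lignin residue can leave anthers almost blank although fluorescence indicates that lignin remains, probably in a modified form.

The proxy here is the tail, and the cost would be potential responders classed as lacking the target. There is early, unproven evidence that altered tail splicing leaves abundant tumor cells unstained in a cancer that responds to tarlatamab. Cell-line validation would pass regardless.

I recommend the extracellular clone. Validate it under your fixation conditions, and re-establish the positivity cutoff instead of borrowing one from another antibody. If any samples are tested only with the tail clone, record negatives as "cytoplasmic epitope not detected". Before calling their target missing, stain another pretreatment aliquot for the extracellular domain and sequence the tail-encoding region of the transcript, since total transcript counts cannot distinguish isoforms.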